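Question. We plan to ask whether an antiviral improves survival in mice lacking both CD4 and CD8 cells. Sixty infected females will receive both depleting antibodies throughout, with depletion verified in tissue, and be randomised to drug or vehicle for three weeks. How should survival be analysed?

Answer. Wholesale removal can conceal the harm done by a remnant. A partly trimmed RNA, for instance, can misfold where a shorter one folds, probably through stray pairing. Similarly, single T cell depletions can be deadlier than combined depletion. Models vary, so studies of whether T cells matter should check each subset, along with recovery and late clearance.

The mistake requires drawing a conclusion about subsets from their joint absence. Here that absence is the shared background, and only the drug varies. However singly depleted mice might fare, the answer would be unchanged.

Compare the two arms with one log-rank test at 0.05, and report the drug's effect in doubly depleted mice with its confidence interval.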